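Can a perfectly uniform assay misjudge a sample? Winter wheat is ranked for hardiness by the fluorescence of frozen and thawed leaves. Freshly hardened leaves predict survival poorly, while late-winter leaves do better, possibly because their membranes first need natural frosts.

Likewise, a Bordetella mutant with just one respiratory oxidase fails in defined broth when taken from blood agar, yet grows after passage on a solid version of that broth. Nobody knows why. Both assays partly report how the material lived beforehand.

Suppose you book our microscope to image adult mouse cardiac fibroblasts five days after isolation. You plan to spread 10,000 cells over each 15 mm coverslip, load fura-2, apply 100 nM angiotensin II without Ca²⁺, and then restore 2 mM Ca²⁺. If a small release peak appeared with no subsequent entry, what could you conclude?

Your recording also follows days of conditioning, which cells retain whatever buffer you perfuse. The counterpart of the weather or the agar is spacing, here about 60 cells/mm². For unknown reasons, such sparse fibroblasts become myofibroblast-like, release less Ca²⁺ and can lose measurable entry. You could not conclude that cardiac fibroblasts lack the pathway.

We recommend staying above about 300 cells/mm², a working target based on limited evidence, even for single-cell imaging. Pre-plate for 24 hours, then seed 10,000 cells in a 10 µL drop on dry glass. Add medium after one to two hours in a humidified incubator, and record from inside the dense patch.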